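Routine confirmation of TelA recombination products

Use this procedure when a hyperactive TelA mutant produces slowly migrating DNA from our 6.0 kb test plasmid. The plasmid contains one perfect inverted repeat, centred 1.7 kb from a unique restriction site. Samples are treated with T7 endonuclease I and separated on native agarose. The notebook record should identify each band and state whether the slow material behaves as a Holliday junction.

1. React the plasmid while negatively supercoiled and linearize it afterwards, because supercoiling favours recombination.
2. Isolate each slow band, since unreacted plasmid would conceal any full-length product. Digest with 3 units at 30 °C for 10 minutes.
3. **Score 4.3 and 1.7 kb as the expected main products.** Despite the mild treatment, these junctions usually separate into their individual arms, as if every strand had been cut. Demanding the classical two-arm pattern would produce false negatives.
4. Record any 6.0, 8.6 or 3.4 kb bands as secondary products of two-strand cleavage. The last two show that matching arms were joined.
5. Include isolated material without nuclease, because telomere resolution also yields arm-sized DNA. Include digested linear substrate that never met TelA, to detect cleavage of the site alone. If both are clean, report conversion to arms as consistent with a junction.
6. If orientation matters, reduce the enzyme and sample several times, since free arms cannot show it. Support for this pattern is only qualitative, and excess digestion may contribute.
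7. Test any centrally asymmetric variant alongside this plasmid under identical conditions, because it may still give mostly free arms.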